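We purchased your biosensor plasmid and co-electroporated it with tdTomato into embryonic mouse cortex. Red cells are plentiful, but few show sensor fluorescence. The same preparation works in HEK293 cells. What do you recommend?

The likeliest cause is weak promoter activity, so check the plasmid map first. CMV works well in HEK293 cells but often poorly in cortical neurons. Then stain existing sections with anti-GFP, provided the sensor is GFP-derived.

- If few red cells stain, expression is low. Move a CMV-driven sensor into a CAG backbone, and use 1 to 2 µg/µL with tdTomato at 0.2 to 0.3 µg/µL.
- If most stain, the sensor is probably dim at rest or after fixation. Image a live slice and apply a known activator, ideally the stimulus you used in HEK293 cells.
- If mainly the superficial red cells stain, compare the plasmids uncut on a gel. Larger, slower DNA can miss earlier-born, deeper neurons, so try a size-matched tdTomato plasmid.
- If positive cells look unhealthy or disappear with age, suspect toxicity and lower the dose or use inducible expression.

Should CAG also fail, postnatal AAV delivery with a synapsin promoter is a good fallback.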